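## Lactoferrin recovery depends on the product

Dairy lactoferrin is usually extracted in pH 8 phosphate, captured on heparin and quantified against external standards, which do not correct preparation losses. Assuming similar recovery across products is unsafe. A single plain extraction works well for milk and yogurt, but misses about half the added lactoferrin in some partially hydrolysed formulas. Results for hydrolysed formula differ between labs, so check your own product.

## Check recovery

Run your product unspiked and spiked near its expected content, in triplicate, first trying two extractions in warm 200 mM phosphate at pH 8. Keep that method when recovery is 90–110%.

## Restore low recovery

For lower recovery, switch to this buffer, which largely prevents the loss: 200 mM disodium hydrogen phosphate, 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20, adjusted to pH 6.0 with phosphoric acid.

1. Suspend 1 g of sample in 11.5 mL at 40°C, vortex and shake for 60 minutes.
2. Centrifuge (8000g, 20 minutes, 4°C) and collect the supernatant, avoiding fat.
3. Below 100 mg/100 g, improve recovery by re-extracting with 11 mL, or by using three rounds of 8, 8 and 7 mL.
4. Dilute the pooled extract to 25 mL and load 5 mL onto an equilibrated 1 mL heparin column.
5. Wash with 10 mL of 200 mM phosphate, then elute with 5 mL of 50 mM phosphate containing 1 M NaCl, both at pH 8.
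6. Quantify by C4 HPLC at 280 nm.

## What helps, and why

In hydrolysed formula, pH 6 recovers more than pH 8, and 2 M urea improves recovery while remaining compatible with heparin capture. All four additives together work best, though that rests on a small edge in one formula.

The additives possibly loosen associations with food components that trap lactoferrin or hinder binding. Alternatively, one extraction may simply be incomplete, making a second plain round sufficient. Checking first and switching as needed works under either explanation.

## Where it applies

The gains hold for freshly spiked bovine lactoferrin and are largest in hydrolysed formula and cocoa nutrition powder. Lactoferrin incorporated during manufacture, non-dairy foods and other heparin columns are untested, so treat recovery there as unknown.

By default, measure spike recovery for every product, start with two plain extractions, and reserve the pH 6 additive buffer for products that fall short.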